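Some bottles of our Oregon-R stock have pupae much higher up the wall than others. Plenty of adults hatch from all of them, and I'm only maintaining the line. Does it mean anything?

It's normal, and with plenty of adults emerging there is nothing to fix. Pupation height mostly reflects moisture and crowding. Larvae tend to climb higher when the food is wet, the bottle is humid or there are lots of them, and stay lower in drier, sparser cultures. Small differences in food batch or the number of parents are enough to do it, so it is no reason to suspect the stock has changed.

Carry on flipping as usual. If a bottle gets soupy or larvae start pupating in the plug, use fewer parents next time or clear them after three or four days.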